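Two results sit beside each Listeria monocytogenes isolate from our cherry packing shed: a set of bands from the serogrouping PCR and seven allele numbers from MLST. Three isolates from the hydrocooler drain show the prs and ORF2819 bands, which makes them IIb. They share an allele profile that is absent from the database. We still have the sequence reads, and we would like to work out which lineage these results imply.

A band arises whenever its target gene is present, whereas lineage describes descent. A band can therefore identify a lineage only if other lineages lack the gene. ORF2819 fails that condition, because some lineage III strains have it too.

It follows that IIb isolates are a mixture, usually dominated by lineage I. Ignoring the remainder is risky for an unfamiliar genotype from a fruit facility, where lineage III may be abundant. No repeat PCR can separate the two.

Housekeeping genes, by contrast, accumulate inherited substitutions. Sharing six of seven alleles with a member of an established clonal complex thus normally implies its lineage, so check that first. If every known type differs at two or more loci, you need the substitutions themselves. Concatenate the seven sequences, align them with references from all four lineages, and compute a neighbor-joining tree. Clear clustering gives the lineage. If branches are poorly supported or genes disagree, sequence the genome and use core-genome MLST distances.

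Since the tree measures descent, it overrules the bands. Record IIb separately, and leave the lineage unconfirmed until placement.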